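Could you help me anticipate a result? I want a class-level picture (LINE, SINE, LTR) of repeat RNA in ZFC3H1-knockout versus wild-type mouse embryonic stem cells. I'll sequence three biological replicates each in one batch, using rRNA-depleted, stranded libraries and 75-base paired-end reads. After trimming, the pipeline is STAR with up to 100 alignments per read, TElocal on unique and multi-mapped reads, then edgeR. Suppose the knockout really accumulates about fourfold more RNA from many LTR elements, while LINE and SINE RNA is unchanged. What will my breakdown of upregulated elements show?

Your upregulated elements should be overwhelmingly LTRs, with only a scattering of LINEs and SINEs. Well-expressed, affected LTR elements should have log2 fold changes near 2, while the other two classes centre near zero.

With 75-base reads from near-identical repeats, you might wonder whether the signal will land on the wrong copies. Some will, especially in young families such as IAP and MERVL. To change a class-level breakdown, however, large numbers of LTR reads would have to be assigned to LINEs or SINEs. Reads multi-map because copies share sequence, and these classes share very little. An ambiguous IAP read will almost always go to another IAP copy and still count as LTR. Likewise, the few reads exceeding your 100-alignment limit or the many from an exceptionally repetitive family are lost by the same rule in both genotypes, which costs sensitivity without creating a rise in another class.

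Misassignment can therefore spread one active copy's signal across its relatives and alter the exact number of significant loci, but it leaves the LTR dominance intact. It would matter if you later wanted to name individual insertions.

A fourfold change is comfortably detectable by edgeR with three replicates for elements with reasonable counts, although weakly expressed copies will be missed. Plot the number and fraction of tested elements upregulated in each class, alongside their fold-change distributions, and the selective LTR accumulation should be clear.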